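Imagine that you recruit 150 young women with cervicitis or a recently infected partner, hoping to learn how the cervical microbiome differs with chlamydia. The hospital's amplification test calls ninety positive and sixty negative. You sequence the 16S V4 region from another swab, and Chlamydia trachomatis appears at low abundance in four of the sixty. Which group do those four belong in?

Most probably belong with the infected women. You may object that the hospital test detects far fewer organisms. It does, provided they land on its swab. If it catches 95% of infections and found ninety, it missed about five, so four is unsurprising.

Take another cervical specimen from each, extract it separately, and run chlamydia-specific qPCR in replicate. The evidence here is still sparse, so verify that blanks and women negative by both methods don't amplify similarly. Then reclassify those who confirm, and report both groupings. Deleting their reads would simply hide infections among your controls.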